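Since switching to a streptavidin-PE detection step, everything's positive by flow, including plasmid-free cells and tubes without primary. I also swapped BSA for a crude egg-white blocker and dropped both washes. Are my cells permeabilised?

Probably not. The likeliest cause is dropping the washes, which leaves free streptavidin-PE around every cell and lets weakly stuck reagent stay bound. That would explain both negative controls turning positive.

The egg white is the next suspect. It contains avidin, which sticks to bacteria and can capture biotinylated reagents, plus some biotin and plenty of lysozyme, which can damage cells with a compromised outer membrane. Go back to PBS with 1% BSA, and wash twice after both the primary and the streptavidin-PE. Stain for 20 to 30 minutes on ice, starting near 1 µg/mL conjugate and titrating down.

To find the culprit in one run, stain plasmid-free cells without primary in BSA or egg white, each with and without washes. Include unstained cells and a known positive. If washing clears the signal, it was excess conjugate. If only the egg-white tubes stay bright, it was the blocker.

Check permeability in separate tubes with SYTOX Green, using heat-killed cells as the positive control, since propidium iodide overlaps heavily with PE. Badly damaged cells can bind streptavidin through their own biotinylated protein, so gate them out.

If washed, intact cells in BSA are still positive, spin the conjugate at top speed for five minutes to remove aggregates, or return to your previous detection reagent.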